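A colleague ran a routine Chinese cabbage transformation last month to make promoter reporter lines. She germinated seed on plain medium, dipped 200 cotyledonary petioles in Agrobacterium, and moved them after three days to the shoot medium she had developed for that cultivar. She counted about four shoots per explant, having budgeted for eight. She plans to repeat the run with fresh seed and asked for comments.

Agrobacterium infection commonly halves shoot production, even in cultivars that regenerate readily, so fresh seed alone is unlikely to help. She should raise the seedlings on 50 µM tenoxicam, which lowers plant defences, and stop treatment at excision. This may yield about a third more shoots, whereas waiting until co-cultivation or shoot induction forfeits the benefit. As evidence is sparse, she should grow solvent controls alongside. Infection also increases the need for NAA, so she should retest her present and several higher concentrations on dipped petioles, leaving cytokinin unchanged.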